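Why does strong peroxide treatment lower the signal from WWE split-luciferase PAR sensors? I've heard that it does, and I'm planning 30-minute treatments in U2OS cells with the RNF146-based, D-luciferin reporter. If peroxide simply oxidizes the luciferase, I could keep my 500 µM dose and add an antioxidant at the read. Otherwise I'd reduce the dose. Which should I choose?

Best answer: The cause hasn't been established. Oxidative interference with the luciferase readout is one possibility, but that is too little to build an antioxidant rescue on.

What is known is how the signal behaves. With your cells and timing, it grows between roughly 12.5 and 50 µM peroxide, and that growth depends on WWE binding poly(ADP-ribose), or PAR. Higher concentrations suppress it, so 500 µM can make a good sensor look weak. Reducing the dose works whichever explanation turns out to be right, and that settles your choice.

Run vehicle and doubling concentrations from about 3 to 400 µM. Alongside the sensor, treat a matched line whose N-terminal luciferase fragment carries the nonbinding R163A WWE, to check for light changes unrelated to PAR. Express each line relative to its own vehicle wells. An increase in the sensor while the mutant holds steady indicates PAR. Don't interpret a shared decline as less PAR.

Pick a concentration before the curve turns over. If you have no room for the series, use 25–50 µM for your 30-minute treatment.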